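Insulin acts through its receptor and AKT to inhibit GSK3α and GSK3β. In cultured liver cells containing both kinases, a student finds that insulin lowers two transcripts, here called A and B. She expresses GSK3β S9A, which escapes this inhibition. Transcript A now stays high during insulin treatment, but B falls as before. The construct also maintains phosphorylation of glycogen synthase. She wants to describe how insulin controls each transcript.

**Question 1. Can she conclude that insulin lowers B independently of GSK3?**

She cannot. Insulin inhibited two kinases, and she restored one. If B is maintained mainly by GSK3α, this is exactly the pattern she should expect. Transcript A validates the construct only for GSK3β's outputs. Glycogen synthase is a substrate of both isoforms, so its phosphorylation cannot show that one replaces the other at every target. Further replicates would carry the same ambiguity.

**Question 2. Which experiments should follow, and which matters most?**

She should first confirm that insulin inhibits both isoforms in her cultures and that GSK3α stays inhibited when the construct is present. Second, she should omit insulin and apply two distinct inhibitors of both isoforms, such as CHIR99021 and SB216763. A fall in B with each would implicate the family. Third, she should knock down the insulin receptor and AKT, one at a time, during treatment. A smaller response puts B downstream of them, although AKT has many other substrates.

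The fourth experiment matters most. She should deplete GSK3α and GSK3β in separate cultures, show that the untargeted isoform persists, and measure A and B in parallel. Divided responsibilities predict that A falls with loss of GSK3β and B with loss of GSK3α. If neither depletion has an effect, a double knockdown tests redundancy.

Finally, if GSK3α is implicated, she should express active GSK3α S21A with insulin present. This asks whether keeping that kinase active prevents the hormone's effect.

**Question 3. What may she claim at each stage?**

Today she may write that active GSK3β was insufficient to maintain B, leaving the connection to GSK3 open in her diagram. If the inhibitor, upstream and isoform experiments agree, she may call GSK3α the likely mediator, pending its rescue test. A separate pathway becomes the better explanation if B ignores verified inhibition of both kinases or still falls when both are restored.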